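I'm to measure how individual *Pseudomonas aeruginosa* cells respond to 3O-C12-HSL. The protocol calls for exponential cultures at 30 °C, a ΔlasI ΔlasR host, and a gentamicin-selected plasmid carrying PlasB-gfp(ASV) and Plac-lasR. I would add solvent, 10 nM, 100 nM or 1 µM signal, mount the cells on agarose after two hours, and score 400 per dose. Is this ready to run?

Tracing where each component comes from, I see that the only receptor gene hangs on a promoter borrowed from another species. Borrowed parts depend on their new host's machinery, so their reputations may not travel with them. If one fails and there is no native copy behind it, everything downstream goes silent.

Here that part is Plac-lasR, which can supply no detectable LasR activity in *P. aeruginosa*, probably because the promoter is too weak. I could end up calling cells insensitive when they simply lack a receptor. The degradation tag also relies on the host, and GFP(ASV) can have a half-life of about six hours in this species. Slow turnover means a slow approach to plateau, so scoring at two hours would understate the response too.

The evidence is narrow and other labs' results are mixed, so I'll check our own strain. I'll put the plasmid into a ΔlasI host with chromosomal lasR intact, and compare it with the double mutant, using solvent or 1 µM signal for six hours. Unless the double mutant responds, I'll work in ΔlasI.

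I'll also measure GFP decay in buffer without nutrients or signal, and follow low and high doses for at least six hours before choosing an endpoint. Since 1 µM may not saturate, I'll run a log-spaced pilot from 1 nM to at least 10 µM, confirm a plateau, and cluster the final doses around the midpoint.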